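Skimming, I would have assumed that a cell expressing one of four premixed plasmids expresses them all. Many don't, for unknown reasons, even when plenty of DNA gets in. Counting by a single marker therefore includes incompletely equipped cells and understates what a complete one produces.

My other reading concerned human neural progenitors grafted into mouse brain. Some silence their fluorescent label as they become neurons, so recording only from glowing cells misses part of the graft, possibly its more mature part. In both cases, a tool is credited with covering a population that it only partly covers.

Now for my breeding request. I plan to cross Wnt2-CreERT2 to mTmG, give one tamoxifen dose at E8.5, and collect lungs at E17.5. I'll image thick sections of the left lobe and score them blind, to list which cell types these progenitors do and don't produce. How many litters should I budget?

Before counting litters, I notice that my list needs a brief treatment to mark every branch of a family. Any members it skips carry on unseen, and their contribution goes uncredited. Expressing Cre no more guarantees a switched reporter than one plasmid guarantees the rest, and unswitched descendants would be my invisible neurons. More litters could just repeat a false absence.

The analogy can't rank reporters, but the ranking is known for this pulse. R26R-EYFP, though dimmer, typically labels over ten times more lung cells than mTmG. Both sit at Rosa26, and the reason is unknown. With mTmG, I could miss capillary endothelium while admiring bright proximal vessels.

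I'll first budget several litters from driver heterozygotes crossed to EYFP/mTmG mice, plus tamoxifen-free controls. I'll compare labeled fractions of live cells within each litter by flow cytometry, and search anti-GFP-stained sections for endomucin-positive, VWF-negative capillaries. Then I'll size the main experiment from the variation among EYFP embryos.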